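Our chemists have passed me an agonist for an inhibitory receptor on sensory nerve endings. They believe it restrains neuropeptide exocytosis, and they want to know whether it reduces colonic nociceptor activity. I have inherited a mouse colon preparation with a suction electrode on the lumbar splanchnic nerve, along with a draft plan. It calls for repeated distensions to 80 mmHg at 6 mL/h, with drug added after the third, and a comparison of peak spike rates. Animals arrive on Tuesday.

I should replace the planned test with one slow distension to 120 mmHg, lasting about 10 minutes. The draft's ramps are noxious, but each ends in roughly 100 seconds, probably before much substance P is released. Stopping release would leave those responses looking normal. With the longer, stronger stimulus, about a third of the integrated firing becomes available to inhibit.

First I will quiet the muscle with 10 µM atropine and 10 µM nifedipine, which spare the peptide component. I will time pilot fills at 1 mL/h, adjust the rate if tissue compliance requires it, and then leave it fixed.

Each colon will get two reference ramps from 0 to 40 mmHg, which must agree. Keeping them gentle should limit release before dosing. Next comes pretreatment with agonist, vehicle or the NK1 antagonist aprepitant at 10 µM, one treatment per colon. The treatment stays on during the single test ramp.

For analysis, I will subtract resting firing at each pressure, divide by the peak increase during the second reference, and multiply by 100. Controls should reach around 250%. I will compare the pressure-response curves and their areas, and verify that compliance has not shifted. Aprepitant has to reduce firing before I can believe any null result.

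The original fast ramps can run as a separate experiment. Inhibition there too would point towards excitability or transduction. I can also apply a TRPA1 agonist before a fast ramp, since a release inhibitor should prevent the resulting NK1-dependent boost. To separate reduced release from receptor blockade, I will assay bath substance P with thiorphan and captopril present at 10 µM each.

My report should say that this method has thin support, that duration has not been separated from pressure or filling rate, and that 120 mmHg is beyond the physiological range.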